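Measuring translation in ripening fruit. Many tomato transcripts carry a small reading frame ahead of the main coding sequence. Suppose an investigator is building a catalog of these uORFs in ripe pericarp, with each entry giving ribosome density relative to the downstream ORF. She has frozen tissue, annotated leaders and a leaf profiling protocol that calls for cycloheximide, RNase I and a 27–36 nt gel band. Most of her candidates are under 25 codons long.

Widen the monosome band to about 20–38 nt, because no analysis can recover fragments thrown away with the gel. Ribosomes leave footprints of roughly 28–36 nt when the A-site holds a ligand and 21–25 nt when it is empty. The smaller class survives cycloheximide treatment. Expect it to be a minority, but allow for as much as half.

What matters is where those footprints fall. They can be enriched at and just after start codons, and perhaps at stops and throughout leaders. Such positions account for little of a long coding sequence but nearly all of a small uORF. The leaf protocol would therefore probably understate the catalog's ratios, even with excellent periodicity and reproducibility.

At the bench, adjust the nuclease dose until a sucrose gradient shows both monosomes and disomes. Take the wide band from the former and a 50–75 nt band from the latter.

After sequencing, align each read length around stop codons and plot its two ends. The short class should begin where the long class begins and finish about 8–12 nt earlier. Make sure it shows three-nucleotide phasing. Scale each class independently, and ask whether short reads are relatively more common at starts, early codons and stops. They need not outnumber long reads.

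Next, compute reads per codon in each region for each class and for their sum. Enter the summed ratio in the catalog, with the long-only ratio beside it to show the bias.

Keep disomes in a separate analysis. At a stop, collided pairs begin about 30 nt upstream of the monosome 5′ end, and pairs separated by one or two codons begin 33 or 36 nt upstream.

These expectations derive mainly from one laboratory's Arabidopsis and maize work, and findings elsewhere are mixed. The effect on uORFs is inferred and may be slight, so let the tomato comparison decide.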